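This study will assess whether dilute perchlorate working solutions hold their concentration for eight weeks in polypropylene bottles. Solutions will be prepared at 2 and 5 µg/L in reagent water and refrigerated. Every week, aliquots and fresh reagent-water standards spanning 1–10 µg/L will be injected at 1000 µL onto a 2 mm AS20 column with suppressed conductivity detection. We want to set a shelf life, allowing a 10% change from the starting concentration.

Large injections can understate trace perchlorate when a drinking-water matrix is compared with clean standards. That loss varies between labs, so drinking-water work calls for a local spike check. Here, samples and standards share the same reagent water and injection volume, leaving no matrix difference.

We will therefore read concentrations directly from each week's calibration, without added spikes, cleanup or correction. Change (%) will be 100 × (current − initial concentration) / initial concentration. The shelf life will be the last week through which both solutions remain within 10%.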